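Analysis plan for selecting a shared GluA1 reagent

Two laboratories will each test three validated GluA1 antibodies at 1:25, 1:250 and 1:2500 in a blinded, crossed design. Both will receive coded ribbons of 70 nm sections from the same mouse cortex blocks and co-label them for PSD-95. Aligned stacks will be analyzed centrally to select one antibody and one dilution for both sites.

We will normalize each image to its own statistics, retain puncta covering 0.2 × 0.2 µm in two consecutive sections, and score PSD-95 colocalization as a synapse.

Antibodies will be ranked mainly by synapses divided by GluA1 puncta. Dilution will be chosen to preserve synapses per cubic micrometer. The first measure cannot settle both questions, because it typically stays level while dilution removes half or more of the detections. Since that pattern has little replication behind it, we will plot both measures against dilution for each site.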